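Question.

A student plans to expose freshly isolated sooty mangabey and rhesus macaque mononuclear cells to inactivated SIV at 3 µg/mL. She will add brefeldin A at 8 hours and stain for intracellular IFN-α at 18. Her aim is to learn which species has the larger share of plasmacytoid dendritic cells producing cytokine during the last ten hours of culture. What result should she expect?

Model answer. A long unobserved interval after a stimulus can conceal a short response. It causes error when the conclusion covers that interval. Mangabey IFN-α induction is strong by 2 hours and subsides before macaque induction, so someone counting all responders needs a 2-hour block to avoid making mangabeys look unresponsive.

Her question, though, concerns hours 8 to 18, exactly the period during which her block retains cytokine. She will miss the early burst, but cells that have finished by then do not belong in her count.

She should expect a higher percentage in macaques, whose expression remains elevated while mangabey expression returns towards baseline. She can keep the 8-hour addition, compare each species with its unstimulated control, and report the difference as one in late production.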